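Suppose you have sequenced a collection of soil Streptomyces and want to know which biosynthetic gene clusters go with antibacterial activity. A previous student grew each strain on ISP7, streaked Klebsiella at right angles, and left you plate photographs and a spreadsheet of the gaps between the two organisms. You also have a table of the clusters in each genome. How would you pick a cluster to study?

Most of you would label the zeros inactive and look for clusters found mainly in the other strains. But a zero says only that Klebsiella grew beside the producer. It can do that while being inhibited farther away. Put such a strain among your negatives, and the cluster you want may appear in both groups, weakening the association.

So rebuild the labels first. Follow each whole streak, comparing it with producer-free controls of the same medium and age. Mark where growth is absent or thinner than control variation allows. Each length is its end distance minus its start distance, and you sum complete and partial inhibition separately. A strain is negative under these conditions only if everything matches.

If controls are missing, repeat with an evenly swabbed 0.5 McFarland suspension. Confirm distant inhibition with fresh cells streaked in reverse, because a dwindling inoculum follows your hand and real inhibition stays put.

We have little evidence on how widespread this is, and those lengths do not establish potency. Use them to correct your labels, and then compare genomes.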